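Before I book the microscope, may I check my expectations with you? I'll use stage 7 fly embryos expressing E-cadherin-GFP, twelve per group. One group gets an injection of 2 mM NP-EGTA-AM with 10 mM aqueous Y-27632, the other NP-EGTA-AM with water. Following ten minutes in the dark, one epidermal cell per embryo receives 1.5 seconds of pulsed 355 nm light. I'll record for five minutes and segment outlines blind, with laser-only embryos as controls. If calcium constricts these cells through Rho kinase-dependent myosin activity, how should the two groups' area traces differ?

I start with the chain being tested: the flash releases calcium in one cell, myosin pulls on its apical cortex, and the E-cadherin outline shrinks. Y-27632 should cut the Rho kinase activity that keeps myosin phosphorylated. Even after a roughly fifty- to hundredfold dilution in the embryo, I get 100 to 200 µM, which should be ample within ten minutes.

Could the inhibitor weaken the calcium trigger and merely mimic a downstream block? To flatten the traces, it would have to suppress much of the loading or release. But loading depends on passive entry and esterases, release is photochemical, and Y-27632 is neither a meaningful calcium chelator nor a strong absorber at 355 nm. With the same cage dose in both groups, I see no likely route to an effect that large.

I also wonder about ultraviolet injury, since wounding can itself provoke constriction. That would matter if the flash alone produced comparable shrinkage, which your laser-only embryos will show directly. Finally, the inhibitor will relax the whole tissue, so starting areas may differ. Normalising each cell to its pre-flash area handles that, and outlines should remain traceable over so short an experiment.

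I therefore expect the traces to separate clearly. With cage and water, the targeted cell's apical area should start falling soon after the flash and drop substantially, roughly by tens of percent over one to three minutes, then level off or partly recover. With Y-27632, it should stay near its starting value or decline only slightly, much like the laser-only controls. That difference would support a requirement for Rho kinase-dependent myosin activity, whether calcium activates the kinase or relies on its basal activity. I would book the microscope.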